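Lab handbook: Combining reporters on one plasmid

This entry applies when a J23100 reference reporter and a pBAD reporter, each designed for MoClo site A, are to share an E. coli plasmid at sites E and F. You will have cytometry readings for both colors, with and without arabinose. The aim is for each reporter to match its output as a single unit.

1. Record the original outputs as targets. Simply moving these promoters changes their upstream four-base scars, which can shift expression more than tenfold for reasons still unsettled.
2. Insert 36 random bases between each scar and promoter, to supply candidate insulators.
3. Screen about 192 clones per promoter, since spacers merely designed to be neutral can prove unreliable. Test pBAD with AraC, induced and uninduced.
4. Retest and sequence matches, so each spacer travels with its promoter.
5. Measure the combined plasmid, and accept it when both outputs meet their targets.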